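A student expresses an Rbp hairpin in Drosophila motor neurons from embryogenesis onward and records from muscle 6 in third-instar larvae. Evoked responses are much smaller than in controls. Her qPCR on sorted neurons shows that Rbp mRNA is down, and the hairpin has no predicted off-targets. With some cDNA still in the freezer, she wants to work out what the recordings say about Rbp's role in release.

Release depends jointly on Rbp, Unc-13, Cac and Rim. Days of Rbp RNAi can lower all four, roughly halving unc-13 mRNA and depleting its protein almost as much as direct targeting. Small responses could therefore reflect any of these losses. Rbp qPCR and sequence predictions cannot distinguish them, so the partners must be primary readouts.

Assay unc-13, cac and Rim in that cDNA, normalized to stable references, and confirm decreases by immunostaining. Call a partner preserved only if its confidence interval excludes meaningful loss. If one falls, report a combined perturbation, with each gene's contribution still unproven.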